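Dye photocatalysis aims to turn light into hydrogen fuel. Certain positively charged dyes must aggregate to do this, but the concentrated ascorbate that feeds them electrons can dissolve them instead, probably by replacing their counterions. Hydrogen production then stops.

Native mass spectrometry aims to preserve a protein's shape for measurement. However, buffer ions weaken the attraction between oppositely charged regions of a disordered protein, so the instrument sees a more extended chain. Both methods rely on a plentiful helper that changes the thing being studied.

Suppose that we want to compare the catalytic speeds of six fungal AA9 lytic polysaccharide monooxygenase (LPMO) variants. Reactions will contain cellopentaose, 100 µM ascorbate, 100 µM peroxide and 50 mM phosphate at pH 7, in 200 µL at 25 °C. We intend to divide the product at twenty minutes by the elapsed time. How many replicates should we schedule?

Before counting replicates, notice that one supporting component is both concentrated and constant. Interactions too weak to matter between dilute reactants become important at such excess, and averaging cannot remove them. Phosphate occupies the position of the dye's electron donor and the protein's buffer. If it stops a variant early, our calculation will mislabel a short-lived enzyme as a slow one.

Phosphate can indeed shorten an AA9 enzyme's life during peroxide turnover while sparing its initial rate. It can also slow copper reduction about tenfold, which affects product only when re-reduction becomes limiting. Settle these effects before fixing the schedule.

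1. Pilot each variant in phosphate and MOPS at the same pH and temperature.
2. Record complete curves, diluting the enzyme until the initial slope is resolved, to about 50 nM for fast variants.
3. Add fresh enzyme if a curve levels off with peroxide remaining. Renewed consumption indicates inactivation.
4. Measure reduction separately by anaerobic stopped-flow fluorescence, if available.
5. Choose the buffer, set replicate numbers from the scatter in initial slopes, and report total turnover separately.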